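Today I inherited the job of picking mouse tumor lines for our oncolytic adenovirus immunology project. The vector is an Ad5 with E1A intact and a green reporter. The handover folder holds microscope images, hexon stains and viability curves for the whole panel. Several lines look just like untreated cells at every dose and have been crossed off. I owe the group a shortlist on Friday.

My first instinct was to read darkness as failed entry, but infection can stall with only early genes on. Those crossed-off lines might still raise MHC I and CD80 and respond in mice. I need E1A blots at 24 and 48 hours, up to 1,000 PFU per cell, with an immediate-wash carryover control and permissive human cells. I will keep anything making new E1A and drop only top-dose negatives, provided the human control works. The precedent is narrow, so I will verify surface markers and tumor response myself.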